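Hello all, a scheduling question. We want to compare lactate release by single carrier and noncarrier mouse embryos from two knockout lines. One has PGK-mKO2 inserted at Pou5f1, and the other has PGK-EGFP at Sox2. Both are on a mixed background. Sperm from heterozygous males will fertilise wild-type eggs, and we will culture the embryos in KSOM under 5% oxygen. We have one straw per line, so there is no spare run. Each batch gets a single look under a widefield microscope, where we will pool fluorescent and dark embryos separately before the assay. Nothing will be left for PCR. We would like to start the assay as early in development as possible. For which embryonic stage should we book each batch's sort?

The eggs are wild type, so there is no maternal fluorescent protein, and all signal must come from the paternal allele after genome activation at the two-cell stage. Protein then has to accumulate and mature. With one look and no PCR, any carrier that is still dark will silently contaminate the noncarrier pool.

Both reporters use PGK, which tempts me to book them together. But they sit in different loci, and a small inserted promoter is often influenced by its surroundings. Zygotic Pou5f1 becomes strongly active throughout the embryo by about the eight-cell stage. Zygotic Sox2 rises later, mainly in the inner cells of the morula and then the inner cell mass. If the cassettes follow their neighbourhoods, the Sox2 reporter will appear later and in fewer cells. I cannot assume PGK will override that.

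The fluorophores also differ. EGFP generally matures faster than mKO2, but it faces more green autofluorescence, and fast maturation cannot help before transcription starts. The slower mKO2 makes me unwilling to trust an eight-cell sort. Five percent oxygen should still be enough for chromophore formation, so I would leave the culture conditions alone.

Carriers are heterozygous and should reach blastocyst normally, so waiting should not selectively lose them. The mixed background may spread developmental timing, which argues for a little margin. Sorting the lines at different stages would spoil a direct comparison of their lactate values, but each carrier pool has its own sibling control, which is the comparison that matters.

I would book the Pou5f1-mKO2 batch at the late compacted morula stage, about 78 hours after insemination, and the Sox2-EGFP batch at the expanded blastocyst stage, about 96 to 100 hours, looking particularly at the inner cell mass. At each sort, I would include only embryos that have reached the booked stage, so that dark does not merely mean delayed, and check that roughly half are clearly fluorescent before trusting the dark pool. I am fairly confident about the blastocyst booking and moderately confident about the morula one, since both timings are inferred from how the loci behave.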